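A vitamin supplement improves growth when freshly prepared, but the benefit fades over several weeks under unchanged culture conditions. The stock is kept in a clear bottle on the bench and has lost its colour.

The vitamin is most likely being destroyed by light. If the stock was yellow, riboflavin is the obvious candidate, although folate and B12 are also light-sensitive. Oxidation at room temperature may contribute.

Discard the bottle rather than adding more, because breakdown products can inhibit growth. Make a fresh stock, filter-sterilise it and store it in amber or foil-wrapped tubes, with a week or two's supply at 4°C and the rest in aliquots at −20°C. Add it after autoclaving, and keep the finished medium dark too.

To confirm, save a little old stock and compare it with fresh stock and no supplement in one run. If the benefit still fades with dark, cold storage, prepare it on the day. Treat results obtained with the faded stock as having an unknown dose.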